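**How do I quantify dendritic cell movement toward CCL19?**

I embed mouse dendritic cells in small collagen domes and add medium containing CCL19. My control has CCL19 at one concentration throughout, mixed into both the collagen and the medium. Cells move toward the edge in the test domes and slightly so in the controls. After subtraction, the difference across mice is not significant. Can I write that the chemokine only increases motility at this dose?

The slight outward movement in your controls is the clue. Mixing in equal CCL19 does not guarantee equal free CCL19. If the gel adsorbs some, control cells may also be following a gradient, and you have subtracted real guidance. Your null difference therefore cannot establish a motility-only effect.

Repeat with four domes per mouse, placing CCL19 outside only, nowhere, on both sides, and inside only. Film at one frame interval and analyze a common window. Calculate radial velocity as the average change in distance from the dome center divided by elapsed time.

For chemotaxis, subtract the chemokine-free velocity, which should be about zero, from the outside-only velocity, and give a confidence interval across mice. Inside-only domes should draw cells inward, though not necessarily as strongly. For motility, subtract chemokine-free speed from speed with CCL19 on both sides.

Show your original control's drift as its own result. Adsorption is only a hypothesis, drawn from limited neutrophil observations, and chemokine consumption or edge effects could contribute. The inside-only domes test whether direction really follows CCL19.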